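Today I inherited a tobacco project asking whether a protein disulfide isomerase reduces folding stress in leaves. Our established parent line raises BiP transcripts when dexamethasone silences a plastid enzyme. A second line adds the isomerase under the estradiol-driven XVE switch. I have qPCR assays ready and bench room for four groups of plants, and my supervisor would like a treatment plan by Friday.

Using only the isomerase line would leave any fall in BiP ambiguous. In Arabidopsis lacking XVE, estradiol can blunt the folding-stress markers raised by the metabolite MEcPP, even with silencing and MEcPP unaffected. That limited evidence may not extend to tobacco, so I will check by giving our parent both inducers now, before spending space on unstressed plants.

Each line gets dexamethasone with and without estradiol, with solvent matched. Using Ct(reference) − Ct(BiP), I will credit the isomerase only with the estradiol shift that remains after subtracting the parent's shift.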